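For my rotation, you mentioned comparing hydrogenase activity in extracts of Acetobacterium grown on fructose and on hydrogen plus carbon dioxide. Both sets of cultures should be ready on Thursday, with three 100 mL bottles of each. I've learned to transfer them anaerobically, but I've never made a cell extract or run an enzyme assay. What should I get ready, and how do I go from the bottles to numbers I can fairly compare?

Treat each bottle as a separate replicate and compare activity per milligram of protein. By Wednesday, prepare stoppered cuvettes, gas-tight syringes and anoxic buffer (50 mM Tris pH 8, 2 mM DTT, resazurin), and book the French press.

Harvest both sets in late exponential phase, recording OD. Keeping everything anoxic, spin at 10,000 g for 10 minutes, wash, resuspend in 3 mL with DNase, press and spin again. Keep supernatants sealed on ice.

Assay that day at 30 °C in hydrogen-saturated buffer with 10 mM methyl viologen, tinted faintly blue with dithionite. Inject a few microlitres of extract and follow 604 nm. Check that doubling the extract doubles the rate, and subtract a nitrogen control.

Divide absorbance change per minute by 27.8 (two viologens per hydrogen, 1 cm path), multiply by cuvette millilitres, and divide by milligrams added (Bradford) for U/mg. Practise on spare culture first.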